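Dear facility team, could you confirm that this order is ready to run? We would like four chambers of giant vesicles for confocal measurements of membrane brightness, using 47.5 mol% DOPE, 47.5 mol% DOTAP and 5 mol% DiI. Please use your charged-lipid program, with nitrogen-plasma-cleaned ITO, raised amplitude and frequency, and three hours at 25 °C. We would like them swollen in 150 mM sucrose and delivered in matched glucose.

Thank you for listing the full composition. The program allows for the properties of your main lipids, but takes no account of the visualising agent. Something included only to be seen still occupies space, and at several percent it can alter how everything around it assembles. Treatments aimed at another property, such as charge, can leave that change untouched.

Your two lipids alone form lamellar bilayers from 4 to 60 °C. With the DiI, connections between bilayers can appear by 20 °C, and these probably keep the film from opening into vesicles. At 25 °C we would expect to send you only a few multivesicular objects that fail to sediment, despite the plasma and the stronger field. You might then reject a formulation that can be made to work.

We therefore ask for one change. This mixture should be electroformed near 3 °C, where it is lamellar with the dye in it, since merely exceeding the chain-melting temperature isn't sufficient. We would hold the chambers at 3 ± 1 °C for all three hours and log their temperature. Please allow a few cold trials first, so that we can step the amplitude up from our DOPC setting while tracking size and yield. We would then release the batch on a count of sedimented vesicles after 30 minutes in glucose at 20 °C, and you can image them at room temperature.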